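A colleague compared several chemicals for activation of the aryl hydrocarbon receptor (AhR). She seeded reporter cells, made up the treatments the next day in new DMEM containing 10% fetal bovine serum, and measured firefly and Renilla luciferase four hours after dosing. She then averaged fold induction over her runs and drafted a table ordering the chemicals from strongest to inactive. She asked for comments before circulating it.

The table should wait until the exposures are repeated without culture medium. DMEM is itself an AhR stimulus, capable of roughly 200 to 300 times the signal in buffered saline despite dark storage. Bovine serum suppresses this by an amount that changes between identical runs. The "inactive" entries may therefore be masked agonists, and neither averaging nor Renilla correction will recover them.

She should rinse the cells and treat them for four hours at 37°C in calcium- and magnesium-free PBS, confirming that they remain attached. Chemicals, matched vehicle and an established agonist need at least three wells each, duplicated with 10 µM CH-223191 to probe receptor dependence. Each normalized value is then divided by the average for vehicle in that fluid.

The main comparisons belong in undiluted adult human serum too. Its background is only slightly higher, yet agonists can change order, so the table needs a column per fluid. Because support comes from sparsely replicated carcinoma work, she should also measure her own medium's baseline alongside both fluids.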